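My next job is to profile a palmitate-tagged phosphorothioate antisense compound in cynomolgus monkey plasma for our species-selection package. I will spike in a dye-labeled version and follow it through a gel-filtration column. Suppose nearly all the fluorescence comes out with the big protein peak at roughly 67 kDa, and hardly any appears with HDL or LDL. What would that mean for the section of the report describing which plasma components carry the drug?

It would mean that the recovered complexes are mostly albumin-sized. It would leave their protein unidentified. This type of conjugate elutes mainly at 60–80 kDa in human and mouse plasma, yet can stay there in mice with no albumin at all. For monkey plasma, I should treat a look-alike carrier as a risk to check.

The large absorbance peak is little help, since it shows which protein is plentiful. The label could be on a scarcer, tighter binder such as histidine-rich glycoprotein, or perhaps on an abundant, weaker one such as transferrin.

I'll first shortlist using monkey albumin, lipoproteins and those two proteins. For each, I'll obtain Kd by fluorescence polarization for both the conjugate and its lipid-free counterpart, giving 2 nM probe at least 30 minutes at 25°C in 1× DPBS. I'll rank by binding-site concentration divided by Kd, then repeat the calculation with albumin omitted and the remaining concentrations adjusted to match depleted plasma. This is only a rough guide for trace amounts of drug.

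The deciding experiment is to run intact and albumin-depleted monkey plasma together, alongside free-probe and unconjugated controls. I must verify complete removal. I can't borrow the outcome from knockout mice, whose other proteins are mostly about doubled.

A move to lipoproteins or free probe that reverses when I restore albumin would point to albumin as the main carrier. A surviving 60–80 kDa peak, resolved from free probe, would show that other proteins can produce it, without excluding albumin in intact plasma. I would then remove and restore the leading candidates individually.

The faint HDL and LDL signal needs its own check. I'll chromatograph the conjugate with isolated lipoproteins, both alone and with the competing proteins. If the signal vanishes both times, that suggests the complexes fall apart on the column. If it vanishes only in the mixture, that suggests competition.

Until depletion and add-back identify a protein, the report will say "60–80 kDa complex".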